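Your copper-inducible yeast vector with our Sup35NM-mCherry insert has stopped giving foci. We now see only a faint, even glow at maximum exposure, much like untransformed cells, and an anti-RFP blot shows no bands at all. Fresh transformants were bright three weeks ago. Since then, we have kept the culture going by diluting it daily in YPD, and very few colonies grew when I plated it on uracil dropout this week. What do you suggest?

Your culture has almost certainly lost the plasmid. YPD provides no selection for URA3, so plasmid-free cells arise and take over during three weeks of daily dilution. That explains the poor growth on uracil dropout and the blank blot, and the faint glow is autofluorescence.

Discard that culture and streak an early glycerol stock on uracil dropout, or retransform. The few surviving colonies could serve in a pinch, but fresh transformants are safer. Keep selection throughout growth and induction, and freeze two or three verified clones in 15 to 20% glycerol at −80 °C. Start each experiment from a plate less than about two weeks old.

Grow overnight in synthetic medium lacking uracil, dilute to an OD600 of about 0.2, and add 50 µM copper sulfate. Image at four to six hours and again at 24 hours, alongside uninduced and untransformed controls. Fluorescence should return within hours, although foci can take longer.

If the cells are bright but lack foci, check the strain's prion status with Sup35NM-GFP or Sup35NM-TagRFP-T, alongside a known [PSI+] control. Sup35NM-mCherry often looks diffuse even in [PSI+] cells, probably because cleavage releases fluorescent fragments that cannot join aggregates. The other two fusions form foci readily in [PSI+] cells, but Sup35NM generally needs [PIN+] to form them from scratch, so return to the original frozen host if they also stay diffuse. If fresh transformants stay dark, make new copper solution and verify the plasmid by digest or sequencing.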